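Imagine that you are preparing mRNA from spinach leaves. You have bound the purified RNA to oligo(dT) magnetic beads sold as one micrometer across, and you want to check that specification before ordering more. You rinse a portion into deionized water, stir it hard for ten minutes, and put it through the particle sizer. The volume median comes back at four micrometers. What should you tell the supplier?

Tell them nothing yet, because you may have measured clusters. You learned that salt screens charge, so pure water ought to keep beads apart. But RNA-loaded beads can gather in water within minutes, even under vigorous stirring. Expect about three to six micrometers, with larger clusters at higher concentrations. In Tris with 0.5 M lithium chloride and 1% SDS, they stay close to one micrometer. Screening alone gets the order backward.

So move your loaded beads into that binding buffer, and probe-sonicate for one minute at about 50 kilowatts per cubic meter for a 0.4 liter suspension. Size them at once and every five minutes while stirring, beginning with your highest concentration. Look under the microscope as well. If you see single beads and a steady reading near 1.1 micrometers, the specification is fine.

Why does this happen? Probably RNA links the beads and adsorbed detergent protects them. That explanation is unproven and rests on one bead type, so try unloaded beads and detergent-free buffer if you want to know.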